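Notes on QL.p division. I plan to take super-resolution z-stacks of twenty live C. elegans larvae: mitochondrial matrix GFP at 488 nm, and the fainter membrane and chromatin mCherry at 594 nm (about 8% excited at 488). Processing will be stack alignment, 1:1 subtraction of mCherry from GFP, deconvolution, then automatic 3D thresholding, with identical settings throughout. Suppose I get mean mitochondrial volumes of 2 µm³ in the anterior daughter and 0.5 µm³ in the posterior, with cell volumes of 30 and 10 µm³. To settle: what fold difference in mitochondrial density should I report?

I need mitochondrial volume per cell volume, which gives 2/30, or 6.7%, anteriorly and 0.5/10, or 5.0%, posteriorly.

Before trusting that, I wonder about subtracting all the mCherry when only about 8% cross-excitation occurs. That probably overcorrects, and it could erode mitochondria near labelled structures, particularly in the smaller daughter, where more cytoplasm lies close to membrane or chromatin. To create the whole difference, though, it would have to remove about a quarter more of the posterior mitochondrial volume, proportionally. The mCherry is fainter and marks different compartments, and super-resolution limits the overlap. I would be subtracting a weak signal mostly from places without mitochondria, so slight trimming of edges is much more likely than a selective loss of that size.

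Blur and thresholding also affect absolute volumes, but similar tubules processed identically should be scaled similarly in both daughters, so that largely cancels.

I would report about 1.3-fold higher mitochondrial volume density in the anterior daughter, 6.7% versus 5.0%. The fourfold difference in mitochondrial volume mostly reflects the threefold difference in cell size.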